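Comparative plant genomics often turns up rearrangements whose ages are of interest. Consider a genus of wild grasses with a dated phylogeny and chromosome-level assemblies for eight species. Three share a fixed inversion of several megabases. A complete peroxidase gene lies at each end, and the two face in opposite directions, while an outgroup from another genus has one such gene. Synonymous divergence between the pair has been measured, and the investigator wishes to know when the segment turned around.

Date the inversion from the species that share it, and use the gene pair only as an approximate maximum. The inversion arose before the common ancestor of the three carriers and after their separation from the nearest noncarriers, although ancestral polymorphism can make it older.

The genes may mislead because inversions can break between existing tandem duplicates, relocating and reversing one. This mimics a duplication created during repair of staggered breaks. Even the single-copy outgroup fits both histories, and preferring the one with fewer events is unsafe.

Align both breakpoints with the uninverted region. Shared intergenic DNA and truncated genes favor simultaneous origin, whereas complete genes suggest earlier duplication. Build a gene tree with neighboring peroxidases and the outgroup gene, and look for adjacent copies in closer uninverted grasses.

Then calculate T = K/(2r), where K is corrected synonymous divergence and r is a per-lineage neutral rate appropriate to grasses. Assign T to the inversion only if it fits the species interval and the structure supports staggered breaks. If T is clearly older, report two events. Gene conversion after inversion can invalidate even the maximum.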